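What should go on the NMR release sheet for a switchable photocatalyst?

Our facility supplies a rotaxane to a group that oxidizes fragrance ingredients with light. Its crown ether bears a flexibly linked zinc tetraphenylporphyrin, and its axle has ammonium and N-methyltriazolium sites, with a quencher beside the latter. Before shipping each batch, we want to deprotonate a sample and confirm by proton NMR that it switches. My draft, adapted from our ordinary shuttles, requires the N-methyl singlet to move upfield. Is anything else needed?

Best answer: Change the expected methyl movement to roughly 0.6 ppm downfield, and base acceptance on other protons. Your draft would probably reject good batches.

Electrostatics and π-stacking favor a compact protonated dication, in which the porphyrin can shield the empty triazolium. When the crown arrives, the fold loosens, and the shielding lost can exceed what the crown supplies. Ordinary shuttles have no such contact to lose. I would develop the sheet this way.

1. Consider what the porphyrin can touch in each state. Long alkyl spacers bend back, and even short linkers can turn.
2. Confirm switching from the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (about +0.7 ppm) and the CH₂ groups flanking the ammonium (about −1.2 ppm), where positive means downfield. If these agree, the ring has moved.
3. Deprotonate a porphyrin-free analogue once, to see whether its methyl goes upfield. In your catalyst, changes of 0.1–0.4 ppm far from both sites would also suggest folding.
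4. If you need geometries, run repeated conformer searches on both states, for example with CREST and GFN-xTB. Retain closed, half-open and open forms, sorted by solvent-accessible surface area and contacts at zinc.
5. Rank these by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Obtain populations from normalized exp(−ΔG/RT) weights, and check that the populated forms account for your shifts.

The folding picture comes mostly from implicit-solvent calculations, and the direction is safer than the magnitude, so set tolerances from your own verified material.

Also ask your users to measure singlet oxygen in both states. Folding may hold the porphyrin near the quencher before base is added, so moving the ring toward the quencher can actually raise activity. With a short spacer, both states may stay quenched.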